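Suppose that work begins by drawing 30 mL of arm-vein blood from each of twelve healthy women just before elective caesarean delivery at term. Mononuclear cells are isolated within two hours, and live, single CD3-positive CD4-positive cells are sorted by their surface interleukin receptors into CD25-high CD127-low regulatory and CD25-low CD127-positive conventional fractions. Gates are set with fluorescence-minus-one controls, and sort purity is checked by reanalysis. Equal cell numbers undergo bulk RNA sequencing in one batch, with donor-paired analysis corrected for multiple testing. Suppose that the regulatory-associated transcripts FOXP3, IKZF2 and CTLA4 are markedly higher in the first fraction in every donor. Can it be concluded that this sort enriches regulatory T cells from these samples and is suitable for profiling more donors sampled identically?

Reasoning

High CD25 with low CD127 is not exclusive to regulatory T cells, because recently activated conventional cells can raise the first receptor and lower the second. They can also express some FOXP3 and CTLA4. For them to explain the result, however, they would have to dominate the gate in all twelve women. These are healthy donors sampled before elective delivery, with cells isolated promptly and no stimulation step. Activation usually gives lower, transient FOXP3 expression, and the accompanying rise in IKZF2 further favours regulatory identity. A minority of activated cells would still be compatible with enrichment.

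Imperfect sorting is the next consideration. If each fraction contained a few percent of the other, their expression profiles would move closer together, shrinking the observed differences. Rare contaminants such as monocytes can contribute conspicuous transcripts to bulk data, but gating on live, single CD3-positive CD4-positive cells limits their entry, and they would not supply this combination of genes. Reanalysis also checks directly that the collected cells fall within the intended gates.

Late pregnancy could shift regulatory cell frequency or receptor levels, so that some regulatory cells fall outside the gate. That would matter for a claim of complete recovery, or for extension to decidua, labour or disease. Here the method is being carried forward only to donors sampled identically, and no claim about suppressive function is made.

Chance and technical bias are equally poor explanations. Pairing removes baseline differences between women, while equal cell numbers and a single batch limit processing effects. For any one gene, twelve differences in the same direction would arise by chance about once in two thousand trials. The evidence is not circular either, since none of the three transcripts encodes a marker used for sorting.

Yes, it can be concluded with high confidence that the sort enriches regulatory T cells from these samples. Profiling of further donors can go ahead as planned.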